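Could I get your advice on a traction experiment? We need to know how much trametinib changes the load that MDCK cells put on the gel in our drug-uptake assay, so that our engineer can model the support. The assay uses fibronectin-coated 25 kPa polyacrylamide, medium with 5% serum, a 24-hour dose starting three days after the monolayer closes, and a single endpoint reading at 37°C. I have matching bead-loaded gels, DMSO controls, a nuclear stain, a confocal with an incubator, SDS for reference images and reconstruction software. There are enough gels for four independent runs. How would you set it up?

Your gel is both the cells' support and your force sensor, and at 25 kPa it will move very little. A traction of 100 Pa varying over a few cell widths would shift the beads by only about 50 nm. If trametinib lowers traction, there is a real risk that noise will dominate the treated maps and understate the change. A softer gel would move more, but it would also change how the cells pull, giving your engineer a number for the wrong system.

Trametinib may alter cell number and shape as well as contractility, and serum stimulates the pathway it inhibits. Neither misleads you here, because both contribute to the load in the real assay. Stress per unit area is what the support feels, and nuclear counts simply help to explain it. Your controls cover the DMSO, and the nuclear stain has little opportunity to cause phototoxicity in a brief endpoint exposure. SDS should barely affect polyacrylamide, although adding it can nudge or cool the dish, which matters when displacements are so small.

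I would run the four experiments on the 25 kPa gels with exactly the assay's coating, medium and timing, pairing drug and DMSO within each run. At 24 hours, take high-resolution bead stacks and then nuclear images at several positions at 37°C, add prewarmed SDS on the stage, and collect references once the cells have cleared. My one addition is a second reference stack a few minutes later, reconstructed against the first with identical drift correction and settings to estimate your noise floor. Give your engineer the mean traction magnitudes in pascals and the paired difference with its interval across runs, treating any value near that floor as an upper bound.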